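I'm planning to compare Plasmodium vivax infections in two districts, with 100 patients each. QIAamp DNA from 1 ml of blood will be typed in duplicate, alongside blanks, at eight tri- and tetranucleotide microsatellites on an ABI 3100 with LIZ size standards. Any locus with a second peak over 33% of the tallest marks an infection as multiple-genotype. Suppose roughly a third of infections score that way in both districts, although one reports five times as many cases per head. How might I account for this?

Let's start with what the ABI 3100 sees: fluorescent fragments of a given length, whatever produced them. If every infection were a single clone, could we still get second peaks? Polymerase slippage gives stutter, usually one repeat below the true allele, and it would recur in duplicates while leaving blanks clean. But tri- and tetranucleotide stutter is typically around 5 to 15% of the main peak, so it would need to double or more to cross 33%. Incomplete A-addition gives peaks one base apart, off the repeat ladder, and dye pull-up sits directly under a strong peak in another colour. With on-scale traces, these are unlikely to make a third of infections look mixed.

Could we be hiding a difference instead? We will miss faint clones and some close relatives, so our figure is a minimum, though the same rule applies in both districts. With 100 patients each, the difference carries a 95% margin of roughly 13 percentage points. That could conceal a modest gap, but hardly a fivefold one.

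So we can take the mixed infections as real, and account for them through vivax biology. Hypnozoites from earlier bites can relapse together or alongside a new infection, and one mosquito can deliver several genotypes. Both keep infections mixed even where incidence is low. Imported cases or concentrated exposure in the quieter district could add to this. The likeliest reading is that multiplicity tracks current incidence only weakly, and we can explore why using travel and relapse histories, heterozygosity and linkage disequilibrium.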